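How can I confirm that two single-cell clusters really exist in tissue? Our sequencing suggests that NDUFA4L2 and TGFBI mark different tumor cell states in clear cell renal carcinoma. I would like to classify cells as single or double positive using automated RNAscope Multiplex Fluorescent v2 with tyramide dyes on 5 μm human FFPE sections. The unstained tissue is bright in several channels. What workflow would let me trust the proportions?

Sort out the background before choosing any positivity cutoff, and pay particular attention to when you do it. A speck that shines in two channels can make a cell look double positive. Weak staining can make a true double positive look single positive, which would falsely confirm your clusters.

Most people would reach for an alkaline peroxide photobleach as a pretreatment, reasoning that it can't hurt probes that aren't there yet. In practice, bleaching before hybridization leaves you with a worse stain. Admittedly that is bench lore more than careful measurement, and the mechanism is unsettled.

Put the bleach after AMP3 and before any HRP reagent:

1. Pretreat normally, hybridize your probes and run all three amplifiers.
2. Rinse quickly in PBS.
3. Rest the slides flat in a see-through dish, covered with 4.5% hydrogen peroxide plus 24 mM sodium hydroxide in PBS.
4. Give them 30 minutes on a white lightbox.
5. Wash really well with sterile deionized water and wash buffer.
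6. Resume the HRP and fluorophore steps for each channel. All dyes have to come after the bath, which can ruin them.

This works with your tissue type, thickness and kit, and the spots can be counted by software. I can't tell you what share of the starting signal remains, or how well rare transcripts fare, so be careful about calling a weakly expressed marker absent.

To check your own blocks, put POLR2A and dapB on consecutive sections, with one set bleached as above and one untreated. Keep microscope and analysis settings matched. Compare background, then compare POLR2A spots per cell after deducting each set's dapB count, since specks inflate the raw numbers. If the corrected count goes down, trim the bleaching time at the same step. That may or may not solve it, so rerun the controls.

When you have darker tissue, steady POLR2A and clean dapB, lock the protocol, set cutoffs against equally bleached dapB sections, and score your markers.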